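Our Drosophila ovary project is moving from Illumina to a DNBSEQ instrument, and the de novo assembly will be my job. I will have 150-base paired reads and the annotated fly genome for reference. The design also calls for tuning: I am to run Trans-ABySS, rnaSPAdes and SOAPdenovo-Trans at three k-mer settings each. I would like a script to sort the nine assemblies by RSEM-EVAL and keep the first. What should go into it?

A quick sort could present a heavily duplicated assembly as simply the best. RSEM-EVAL rates complete assemblies highly despite duplication. Swapping in TransRate would not rescue me, since it rates lean ones highly despite fragmentation. For short reads from model animals and plants at mostly default settings, they rank assemblers in nearly opposite order on average, so the sorting column largely sets the outcome. It isn't established how far that carries over to tuned runs like mine, and labs report differing results, sometimes with the scores agreeing. My script has to check.

First, and most important, I will filter all nine assemblies to a 200-base minimum and compute both scores from exactly the same reads. A shared leader means either score serves. If one leader sinks in the other ranking, the problem is mine too.

Second, I will tabulate redundancy as TransRate's fraction of uncovered bases and the number of duplicated BUSCOs, the conserved genes expected in one copy. True isoforms and paralogs add duplication, so I will compare candidates without a fixed cutoff. Filtering on BUSCO completeness would miss redundancy, because duplicates count as complete.

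Third, I will have rnaQUAST count fly genes covered almost end to end by a single contig. Pooling coverage across contigs would let a shattered gene look whole. I will collect its false-join counts too, since either score can put an assembly with many false joins near the top.

Fourth, if the rankings conflict, I will try the least redundant assembly among those recovering the most genes. Should I experiment with clustering its contigs, I will use a copy and remeasure recovery and redundancy. RSEM-EVAL can worsen even when clustering removes duplicates and preserves completeness, so that alone won't make me discard the copy.

The script will print both scores beside these measurements, and I will make the pick from recovery and redundancy.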